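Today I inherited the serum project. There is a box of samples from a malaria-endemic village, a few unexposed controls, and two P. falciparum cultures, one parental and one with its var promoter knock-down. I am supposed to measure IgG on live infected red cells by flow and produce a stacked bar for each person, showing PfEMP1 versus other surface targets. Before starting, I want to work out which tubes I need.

I can't treat the knock-down as PfEMP1-free, since leftovers may explain about half its signal. Lacking an SBP1 knockout, I'll give intact knock-down cells 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibit, wash and stain. That should remove PfEMP1, unless ours is resistant, while reportedly sparing RIFINs, which 1 mg/mL would cleave. After background subtraction, my "other" segment is trypsinized knock-down divided by mock-treated parental, and PfEMP1 fills the rest. The evidence is thin, so I'll check for a dose plateau and blot for RIFIN and STEVOR.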